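When you call CpG methylation from nanopore reads that also carry enzymatically added N6-methyladenine (6mA), as in antibody-directed chromatin labelling, the label can spoil the CpG calls. This happens with Megalodon's all-context model (v2.5.0, res_dna_r941_min_modbases-all-context_v001.cfg) on R9.4.1 reads. It is the obvious choice, since it reports both marks. Yet on amplified DNA labelled in vitro with the methyltransferase Hia5, its single-read CpG calls fall from excellent to not much better than chance. Nanopolish, which does not model 6mA, and nanoHiMe lose little.

The loss occurs because of the added 6mA, which shifts the pore current. One possible explanation for Megalodon's sensitivity is that neural networks handle unfamiliar signals worse than the hidden Markov models in the other two callers. Alternatively, the weakness may belong to this one model.

On antibody-labelled human cell DNA, Megalodon's CpG levels, averaged over reads, still agree well with bisulfite data genome-wide, though averaging can hide single-read errors. Levels from nanoHiMe agree better, both overall and within targeted domains. Here 6mA is a possible reason but not an established one, as the callers also differ in algorithm, training and cut-offs.

For Hia5-labelled R9.4.1 reads, proceed as follows.

1. Call CpGs with nanopolish or nanoHiMe. Score log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, leaving the rest uncalled. Expect accuracy slightly below that on DNA without 6mA.
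2. Call 6mA with nanoHiMe in 50-bp windows. It supplies both marks but cannot place 6mA at single bases.
3. To vet another caller, run it and nanopolish on the same labelled reads and on an IgG or unlabelled control. Compare both with one bisulfite reference at the same CpGs, inside and outside labelled peaks. For single-read accuracy, or without bisulfite data, use amplicons treated with the CpG methyltransferase M.SssI, Hia5, both or neither.
4. Switch if your caller falls behind nanopolish only where 6mA is present. A similar gap in the control points to a general caller difference. Your caller passes if it does about as well with the label as without.

Don't assume that the failure, or nanopolish's tolerance, carries over to other labelling enzymes or densities. Check first with R10 chemistry, Dorado, Remora or CpG-only models.

Megalodon's all-context model remains a good choice for CpGs on DNA without 6mA, and an existing nanopolish CpG pipeline needs no 6mA-aware replacement for Hia5 labelling. When R9.4.1 reads carry 6mA added by Hia5, call CpGs with nanopolish or nanoHiMe unless your own caller passes the check.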